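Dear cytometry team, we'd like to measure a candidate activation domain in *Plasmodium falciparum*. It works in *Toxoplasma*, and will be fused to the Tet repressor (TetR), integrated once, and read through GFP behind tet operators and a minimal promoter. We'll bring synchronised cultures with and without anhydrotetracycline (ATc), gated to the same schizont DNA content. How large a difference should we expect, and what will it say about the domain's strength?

Thanks for the details. People usually worry about comparing different stages, but your synchronisation and gating cover that.

Our concern is that your two samples differ by a complete molecule at the promoter, while your conclusion is about a piece of it. A molecule's supporting parts can generate signal too, and that signal disappears along with the rest. We see this with certain fluorescent protease probes, which label serum albumin even without their reactive group. The reason is unknown, but counting all the fluorescence exaggerates protease activity.

Your supporting part is TetR. In *P. berghei* it can drive a tet-operator reporter without any activation domain, and domains that work in *Toxoplasma* may add nothing detectable. That makes a baseline worth suspecting in *P. falciparum*, without establishing one. We can't predict the size of your difference, and it could overstate the domain's strength.

Please bring a single-copy TetR-only line matched for locus, promoters and reporter, together with wild-type parasites. Check beforehand that TetR and the fusion are comparably expressed. We'll run everything with and without ATc. If TetR is inert here, its line should stay near background in both conditions. Either way, we'll report domain activity as the untreated fusion's excess over TetR-only, tested across independent experiments, and list ATc repression separately as switch performance.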